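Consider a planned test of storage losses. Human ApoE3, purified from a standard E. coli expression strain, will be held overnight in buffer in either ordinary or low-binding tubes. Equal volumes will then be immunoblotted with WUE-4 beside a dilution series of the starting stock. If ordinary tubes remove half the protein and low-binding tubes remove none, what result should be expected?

Amount is being read through a single epitope, so we should ask whether anything could cover it more in one sample than another. Such covering makes protein seem to vanish. With liver cultures the concern is real: WUE-4 under-detects sialylated ApoE even after denaturation, possibly through masking, and comparisons require neuraminidase and mock digests.

That bias needs sialic acid on the protein. Standard E. coli expression strains do not add these sugars to ApoE, and storage in buffer cannot supply them. There is nothing for neuraminidase to remove.

Expect the ordinary tube to give about half the signal of the low-binding tube. Load the samples directly in SDS sample buffer, stay within the linear range, and read the remaining amounts from the dilution series.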